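A bead attached to a rotary enzyme may trace a smudge instead of a ring, and a hasty observer would call that enzyme inactive. Many such beads are turning. Excluding them can favour slow motors and depress the estimated top speed.

An electrophysiologist can be similarly misled by the minute proton currents of small suppressor cells from tumours. Acceptance limits devised for robust cells, such as a minimum amplitude, would probably discard many real recordings. Both observers confuse being obvious with being real.

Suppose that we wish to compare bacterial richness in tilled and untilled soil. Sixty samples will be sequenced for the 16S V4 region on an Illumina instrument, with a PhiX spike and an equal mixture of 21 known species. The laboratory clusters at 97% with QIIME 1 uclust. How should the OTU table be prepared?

The known mixture invites us to set a limit using obvious positives alone. Its members are the rings and the large currents, while rare soil organisms are the smudges. A cutoff raised until only 21 OTUs remained would sacrifice those organisms, and could conceal an effect of tillage.

The cutoff should therefore not be chosen to correct the mock. Remove PhiX before clustering and chimera checking, then discard OTUs with one or two reads and, provisionally, those below 0.00005 × total reads. Tabulate the soils at several cutoffs, blind to treatment, and relax the filter if it removes credible, locally abundant OTUs.

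Treat a several-fold excess in the mock as a fault to trace. Mosaics of reference sequences indicate chimeras, and matches to soil libraries suggest contamination. Since uclust can leave hundreds of spurious OTUs, reprocess with UPARSE, mothur or a denoiser, keeping the filter mild.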